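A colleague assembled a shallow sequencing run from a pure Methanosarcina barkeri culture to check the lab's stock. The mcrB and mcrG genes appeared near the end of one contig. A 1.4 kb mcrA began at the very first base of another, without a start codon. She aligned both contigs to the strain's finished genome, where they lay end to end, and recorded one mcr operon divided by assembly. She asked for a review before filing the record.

Her reading is sound. A short mcrA calls for more investigation in an ANME-1 bin when it lies inside a contig, especially between XerC/XerD-type integrases. There it can be a second copy, with the operon's own gene reduced to an unannotated scrap after mcrG. Her gene, however, runs off the contig edge, which accounts for its length, and the finished genome places it directly in the operon. There is no reason to hunt for another locus. She can file the record as written, with the gene marked as partial.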